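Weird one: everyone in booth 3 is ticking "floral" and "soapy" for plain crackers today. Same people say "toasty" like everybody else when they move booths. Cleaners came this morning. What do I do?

It's almost certainly fragrance from this morning's cleaning. Close booth 3, move people elsewhere after a short fresh air break, and have someone who hasn't been in there sniff out the source:

- Residue on the counter, hatch, mouse or touchscreen is likeliest. Wash surfaces with unscented detergent, rinse and ventilate, using unscented alcohol wipes for electronics.
- An air freshener, scented bin liner or forgotten cloth comes next. Check under the counter and around the vent, and remove it.
- Cups, napkins, rinse water or crackers kept there may have caught the spray. Replace them regardless.

Before reopening, leave fresh crackers in booth 3 and a good booth for as long as samples normally sit, then have two or three people who haven't heard the story taste in both. If it's still soapy, air it overnight and ask facilities to check the floor and vent filter.

Flag all of today's booth 3 data, including other products, and rerun those samples under new codes. Ask the cleaners what they used, and leave them a fragrance-free product for the sensory area so it doesn't happen again.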